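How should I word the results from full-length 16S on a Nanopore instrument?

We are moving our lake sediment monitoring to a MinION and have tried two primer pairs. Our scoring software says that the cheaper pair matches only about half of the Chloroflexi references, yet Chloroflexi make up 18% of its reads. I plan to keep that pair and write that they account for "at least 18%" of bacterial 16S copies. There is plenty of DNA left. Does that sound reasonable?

Drop "at least", because 18% could be an overestimate. Long reads still come out of a competitive PCR. A group's read fraction equals its starting fraction multiplied by its fold amplification, divided by the abundance-weighted mean amplification of everything present. Your lake's Chloroflexi may fit the primers better than the references do, their competitors may fit worse, or your annealing may tolerate the mismatches. Low database coverage is thus compatible with too many reads as well as too few.

To find out which you have, do the following.

First, score both pairs against an up-to-date database by total mismatches and by PrimerProspector's weighting. The simpler tally may be closer to what gets sequenced, so keep both predictions for checking.

Second, put one set of replicated extracts through both pairs, with the cycling and library preparation you will use routinely.

Third, and most importantly, assay those extracts by qPCR for Chloroflexi, other flagged or dominant groups, and total bacteria, ideally with two assays for the total. Use plasmid standard curves and inspect efficiencies and melts. Express each group as a fraction of total copies.

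Fourth, compute read fraction divided by qPCR fraction for every group, plus the rank correlation across groups. If qPCR were to give 9%, your ratio would be two and your supposed minimum would be double the estimate. Compare departures on either side of one with the replicate scatter.

Fifth, identify the reads in every length peak before filtering by size, since unusual lengths can be real bacteria.

Finally, retain the pair with the best balance of qPCR agreement, depth-matched richness, repeatability and low organelle content.

Support for this advice is limited and comes from soil on an older platform. Stringent annealing or 3′ mismatches could still cause real losses. The qPCR can also be biased, so settle important conflicts with shotgun reads or a mock community.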